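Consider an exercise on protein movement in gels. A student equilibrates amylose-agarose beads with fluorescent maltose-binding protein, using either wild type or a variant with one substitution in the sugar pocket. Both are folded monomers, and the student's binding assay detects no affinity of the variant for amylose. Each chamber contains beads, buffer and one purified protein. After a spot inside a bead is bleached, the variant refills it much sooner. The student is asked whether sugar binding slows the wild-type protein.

In cells, a fast mutant can mislead because the substitution may also weaken contact with a slow partner, even when folding and assembly are normal. Partner binding must then be checked. These chambers, however, hold a single purified protein, so there is no cellular partner to lose, and the intended binding defect has been measured directly.

The ordinary reading is therefore correct, and sugar binding slows the wild type. To quantify the effect, normalize each curve, find its half-recovery time t½, and compare apparent diffusion coefficients using 0.22w²/t½ for a uniform circular spot of radius w.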